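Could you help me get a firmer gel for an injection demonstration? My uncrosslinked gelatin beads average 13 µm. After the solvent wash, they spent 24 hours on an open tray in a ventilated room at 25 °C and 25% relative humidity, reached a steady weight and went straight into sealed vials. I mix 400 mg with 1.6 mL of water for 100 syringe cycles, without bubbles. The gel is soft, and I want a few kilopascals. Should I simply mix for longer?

Yes, mix for longer. Slow hydration holds back gelation when beads have been dried under high vacuum and are sheared immediately, but yours dried in room air under conditions that leave them quick to wet. A soft gel is normal at 100 cycles. Go to 200, at one cycle per second and 25 °C, keeping the same amounts and still excluding bubbles. The extra shear should bring beads of this size into the low kilopascal range. Confirm the storage modulus straight afterwards on parallel plates at 25 °C, 1 Hz and 0.5% strain.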